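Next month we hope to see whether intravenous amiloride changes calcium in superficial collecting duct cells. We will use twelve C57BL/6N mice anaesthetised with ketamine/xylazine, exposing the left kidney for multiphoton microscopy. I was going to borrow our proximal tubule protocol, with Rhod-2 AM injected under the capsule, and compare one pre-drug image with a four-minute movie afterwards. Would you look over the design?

Your proximal tubule protocol will leave the collecting ducts nearly dye-free, even if you include sulfinpyrazone. Switch to micropuncture. Dilute a DMSO stock of Rhod-2 AM to 10 µM, enter a surface tubule or the interstitium alongside it with a tip near 2 µm, and maintain 5–10 nl/min for 15–20 minutes. Look for labelled, bulging cells of mixed appearance beyond a Y-shaped junction, in a duct that is still flowing.

Replace the single reference image with a four-minute movie. Certain cells will surge to about three times their resting brightness regardless of treatment, and one image cannot show how often. Assign half the mice to vehicle.

Excite at 860 nm and calculate background-subtracted F/F₀ over the nuclei of bright cells, taking F₀ between surges. Log lumen diameter as well, since a diuretic could affect calcium indirectly through flow. Apply ATP locally at the end before labelling any cell a non-responder.

Report an amiloride effect only if the per-mouse change in surge size or frequency differs from that in the vehicle group.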